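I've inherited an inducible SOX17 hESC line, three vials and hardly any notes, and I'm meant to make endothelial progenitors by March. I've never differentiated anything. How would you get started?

Bank the line first. Thaw one vial onto Matrigel in its previous medium (mTeSR if unknown) with 10 µM Y-27632 for the first day, ideally alongside someone experienced. Freeze a few backups, then give it about three passages in E8, which can make SOX17 conversion much purer. The gain may vary by line, so keep some in mTeSR to compare. Test for mycoplasma, freeze 10 to 20 vials and send a karyotype. Meanwhile, ask for the construct map and confirm the inducer, probably doxycycline.

Next, try 0, 0.1, 0.5 and 1 µg/mL dox for 48 hours and stain for SOX17. Patchy expression suggests silencing, so reselect or try another vial.

Then follow one published SOX17 endothelial protocol exactly, ideally the originating lab's, since SOX17 also drives endoderm. Expect at least 0.5 µg/mL dox for four to five days, with replating and 25 to 50 ng/mL FGF2 from day 2. Include no-dox wells and check CD34, VE-cadherin and CD31 by flow on days 5 to 8, since CD31 may lag.

Allow a month for banking and another for three pilots. If induction fails, standard CHIR99021 then VEGF differentiation needs no transgene.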